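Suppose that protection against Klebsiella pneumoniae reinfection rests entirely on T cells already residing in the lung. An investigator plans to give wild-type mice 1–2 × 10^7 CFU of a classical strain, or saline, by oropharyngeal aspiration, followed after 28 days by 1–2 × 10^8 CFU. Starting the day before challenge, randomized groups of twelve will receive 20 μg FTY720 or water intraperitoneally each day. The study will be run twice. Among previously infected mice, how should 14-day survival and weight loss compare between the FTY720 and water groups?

The comparison turns on which cells FTY720 can keep out of the lung. It prevents lymphocytes from leaving lymph nodes, depleting the circulating pool, but leaves established lung-resident T cells in place and able to respond. Those cells can still make cytokines and recruit neutrophils, whose supply is largely unaffected by the drug.

One concern is whether starting only a day ahead leaves enough T cells in the blood for recruitment to continue. Your 20 μg dose is roughly 1 mg/kg, which normally produces marked lymphopenia within hours and close to its full effect by a day, and daily dosing maintains it. Some effector memory cells remain in circulation, but a longer lead-in would not remove them all either. More fundamentally, if protection rests entirely on resident cells, residual recruitment cannot change the expected outcome. A blood T-cell count at challenge would document the blockade for readers who don't grant that premise.

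A second concern is that FTY720 could alter pneumonia independently of memory, through vascular permeability or innate cell trafficking. To separate the groups, that effect would have to overcome an established local response to a heavy challenge. At this conventional dose I would expect it to be small by comparison. Your saline-primed groups offer a check on it, although mainly through early weight loss and time to death if most of those mice succumb.

I would therefore expect previously infected mice to show similar 14-day survival and similar weight curves with FTY720 or water. Both groups will probably lose weight over the first few days, then mostly survive and recover, doing clearly better than saline-primed mice. With 24 mice per group across the two runs, you could miss a modest difference, but a substantial loss of protection with FTY720 would be obvious and is not expected under your assumption.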